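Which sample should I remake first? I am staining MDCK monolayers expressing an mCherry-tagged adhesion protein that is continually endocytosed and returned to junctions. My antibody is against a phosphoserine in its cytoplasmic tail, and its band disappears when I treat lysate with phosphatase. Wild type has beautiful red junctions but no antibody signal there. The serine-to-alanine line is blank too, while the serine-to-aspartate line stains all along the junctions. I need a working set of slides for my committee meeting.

Keep those slides, and stain wild type again after trapping the protein internally with a recycling block that works in your cells. Treat the alanine line identically. The phosphorylated form may be a brief internal pool, leaving the abundant junctional protein unstained. Some antibodies also bind aspartate, which phosphatases cannot erase, so your mimic could legitimately stain where wild type cannot. Confirm that binding on a blot. Then look for internal staining that overlaps mCherry in treated wild type only, remembering that the treatment itself could induce phosphorylation.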